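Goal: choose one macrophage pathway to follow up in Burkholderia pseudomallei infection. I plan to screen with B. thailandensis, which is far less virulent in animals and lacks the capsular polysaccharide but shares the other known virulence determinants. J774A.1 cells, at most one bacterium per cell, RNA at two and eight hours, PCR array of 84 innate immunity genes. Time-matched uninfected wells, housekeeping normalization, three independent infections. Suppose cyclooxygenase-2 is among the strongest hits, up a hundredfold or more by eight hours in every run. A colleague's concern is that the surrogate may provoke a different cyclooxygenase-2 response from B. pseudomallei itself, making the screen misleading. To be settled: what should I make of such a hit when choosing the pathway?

Cyclooxygenase-2, encoded by Ptgs2, is barely expressed in resting macrophages and is switched on strongly when Toll-like receptors detect bacterial components such as lipopolysaccharide and lipoproteins. The signal runs through NF-κB and MAP kinases, and needs no particular virulence factor. The array compares transcript levels with time-matched uninfected cells, so a hundredfold rise is about six to seven PCR cycles. Repeated in three infections, that is far beyond pipetting error or ordinary housekeeping drift.

For the surrogate to mislead me, as my colleague fears, B. pseudomallei would have to avoid or suppress nearly all of that induction. The two species are close relatives that present broadly similar ligands, enter macrophages, escape into the cytosol and replicate there. The capsule matters greatly for resisting complement and surviving in an animal, but it does not make the bacterium invisible to a macrophage that has taken it up. It, or differences in lipid A, might shift the timing or size of the response. Even a fivefold weaker response, though, would leave a twentyfold induction, and I would make the same choice. I am using the screen to pick a pathway, so the exact fold change does not need to carry over.

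I should therefore treat the hit as real, expect B. pseudomallei to induce it too, and choose the cyclooxygenase-2 and PGE2 pathway. It is also convenient to study, with a secreted product that is easy to measure and selective inhibitors available. There is no need to repeat the array in containment. The follow-up will begin with Ptgs2 transcript, protein and supernatant PGE2 in B. pseudomallei-infected macrophages at two and eight hours, then use inhibition and PGE2 add-back to find out whether the pathway affects intracellular bacterial survival.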